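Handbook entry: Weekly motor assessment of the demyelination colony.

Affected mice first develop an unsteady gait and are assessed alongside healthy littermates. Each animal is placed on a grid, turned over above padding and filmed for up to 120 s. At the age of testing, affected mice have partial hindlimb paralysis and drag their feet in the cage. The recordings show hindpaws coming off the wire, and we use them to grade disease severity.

1. Check the clinical record first. In strong but uncoordinated mice, counting hindlimb releases as faults can reverse the ranking, because healthy animals let go while climbing and ataxic ones cling. This colony has paralysis, so affected mice cannot cling that way and ordinary scoring applies.
2. Record latency to fall as the main outcome, because losing limb support shortens the hang.
3. Score limp, dangling hindlimbs as impairment, since these feet cannot keep hold.
4. Compare groups only after scoring coded videos, so that expectations do not influence the calls.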